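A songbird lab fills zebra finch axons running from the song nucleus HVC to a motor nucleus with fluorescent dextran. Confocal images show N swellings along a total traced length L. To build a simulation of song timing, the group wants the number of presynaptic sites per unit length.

Suppose there are B true sites. Dye reveals volume, so only a fraction s appear as swellings. Likewise, only a fraction p of swellings are synaptic, and size cannot be trusted to identify them. With one site per synaptic swelling, s × B = p × N, so

**B / L = p × N / (s × L).**

Thus N / L is correct only if p equals s. Estimates differ between labs, whether through pathway or method, so measure both in these finch axons by correlated electron microscopy. Failing that, report raw swelling density with a sensitivity range over stated values of both.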